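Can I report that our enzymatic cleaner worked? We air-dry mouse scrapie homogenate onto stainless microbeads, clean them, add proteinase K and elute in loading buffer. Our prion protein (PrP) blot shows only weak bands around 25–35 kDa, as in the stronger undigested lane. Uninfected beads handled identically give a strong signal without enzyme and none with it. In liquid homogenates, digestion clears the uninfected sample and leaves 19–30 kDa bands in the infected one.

Most people would look for the 19–30 kDa core, find none and report success. However, PrP digested while dried onto steel can resist the enzyme without shifting, so your weak bands count as residual contamination. Your uninfected beads settle the matter, because their clearance shows that digestion works on the surface. Score what persists on infected beads at either position, against water-treated and sodium hydroxide-treated beads. This behavior has been characterized only narrowly, so confirm seeding activity by putting your beads directly into a real-time quaking-induced conversion assay alongside uninfected ones.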